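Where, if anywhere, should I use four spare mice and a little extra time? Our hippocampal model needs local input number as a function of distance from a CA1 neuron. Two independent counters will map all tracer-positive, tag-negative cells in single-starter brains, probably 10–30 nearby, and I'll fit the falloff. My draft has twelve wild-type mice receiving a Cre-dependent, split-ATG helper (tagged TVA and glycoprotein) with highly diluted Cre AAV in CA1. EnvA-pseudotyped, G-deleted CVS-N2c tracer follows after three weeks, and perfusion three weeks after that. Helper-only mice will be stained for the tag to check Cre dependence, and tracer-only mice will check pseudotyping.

The fit treats every tracer-positive, tag-negative cell as having received virus across a synapse from the starter, so what matters is how else the tracer could get in. Particles carrying residual native glycoprotein could infect cells directly, but your tracer-only mice test that. Substantial helper expression without Cre would show up in the helper-only staining. Two counters limit scoring errors, although both would accept a real labelled cell that was infected by the wrong route.

One route remains untested. The helper enters many cells around the injection, and very little TVA is needed to admit EnvA virus, potentially much less than tag staining detects. The split-ATG design reduces expression from unrecombined genomes, but it does not exclude rare genomes that recombined during plasmid or virus production. A cell with trace TVA could take up the inoculum, amplify the tracer and look exactly like an input. Helper-only mice have no tracer to reveal such cells, and tracer-only mice have no TVA, so both controls could be clean while this happens.

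These false inputs would cluster around the injection and thin out with distance, mimicking the falloff you want to measure. Diluting Cre would not reduce them, and with only 10–30 nearby cells, even five could distort the curve. Starter death over three weeks is another risk, since a brain with two starters could end up appearing to have one. The lower toxicity of CVS-N2c reduces that concern without eliminating it, whereas direct entry could affect every brain and is readily tested with four animals.

Use the four mice for helper plus tracer with no Cre, matching the lots, doses, coordinates and both three-week intervals, and run them before the twelve. Have your counters map them in the same way. If they show essentially no labelled cells, proceed unchanged. If they show more than an occasional cell, lower the helper dose or change the preparation, and repeat this control before tracing for the model.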